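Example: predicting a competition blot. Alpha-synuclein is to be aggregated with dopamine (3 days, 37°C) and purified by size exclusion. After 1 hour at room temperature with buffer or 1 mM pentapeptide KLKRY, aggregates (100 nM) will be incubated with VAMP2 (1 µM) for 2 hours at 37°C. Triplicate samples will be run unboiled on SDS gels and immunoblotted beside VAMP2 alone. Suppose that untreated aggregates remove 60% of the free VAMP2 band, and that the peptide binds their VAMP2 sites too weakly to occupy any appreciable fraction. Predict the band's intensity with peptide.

Your band reports the VAMP2 that runs at its own size after SDS treatment without boiling. Of the starting 1 µM, untreated aggregates remove about 600 nM, presumably into complexes that survive SDS and run higher or stay in the well, leaving 400 nM. That is about six VAMP2 molecules per aggregate if 100 nM refers to particles, which is reasonable for a multivalent oligomer. To restore the band, the peptide must reduce the available sites or otherwise prevent that capture, and you have already supposed that it barely occupies them.

One other route is that a 10,000-fold excess of peptide could break up the aggregates during the preincubation. It would have to dismantle a substantial share within the three hours available, and the fragments would have to lose their ability to hold VAMP2. Dopamine-induced synuclein oligomers are stabilised by oxidative modification and cross-linking, and typically withstand even SDS. A cationic pentapeptide might associate with their acidic tails, but it is very unlikely to take them apart, however large the molar ratio.

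I would also consider whether the peptide's lysines could consume dopamine-derived quinones that would otherwise trap VAMP2 covalently. That would matter only if such trapping explained much of the loss and the peptide capped those groups efficiently. Size exclusion removes the free dopamine products, the most reactive bound groups have had three days to react, and lysine side chains are mostly protonated near neutral pH, so I would expect little effect. On the gel, the free peptide runs far ahead of VAMP2 and should not disturb its transfer or detection.

I therefore predict a free VAMP2 band at about 40% of the VAMP2-alone lane with peptide, essentially the same as with buffer-treated aggregates. The aggregates should still remove about 60%, with no appreciable rescue.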